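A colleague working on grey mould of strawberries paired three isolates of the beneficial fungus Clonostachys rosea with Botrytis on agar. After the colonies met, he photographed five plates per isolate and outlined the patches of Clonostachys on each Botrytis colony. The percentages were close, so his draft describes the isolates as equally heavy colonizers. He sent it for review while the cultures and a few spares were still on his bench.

These percentages arise when a camera flattens a layered colony into a view of its top. A thin veil and a thick mat receive the same score, while hyphae underneath receive none. Trichoderma can enter a host colony along the agar in this way. Whether these Clonostachys isolates do so is uncertain, but vertical sections through the contact zone of the spares would help him check.

The claim needs a measurement that includes the colony's full depth. He should collect all mycelium inside each Botrytis outline, from the overgrowth down to the agar, since a plug could miss patchy invasion. Each harvest is weighed, frozen and homogenized, and DNA is extracted from a weighed portion.

Absolute qPCR against a tenfold standard series then gives copies per reaction. The Clonostachys target must have equal copy number across isolates and give no signal with Botrytis alone. Multiplying by the dilution factor, elution volume/template volume and harvest mass/extracted mass gives copies per colony. He should compare their log10 values, using plates as replicates.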